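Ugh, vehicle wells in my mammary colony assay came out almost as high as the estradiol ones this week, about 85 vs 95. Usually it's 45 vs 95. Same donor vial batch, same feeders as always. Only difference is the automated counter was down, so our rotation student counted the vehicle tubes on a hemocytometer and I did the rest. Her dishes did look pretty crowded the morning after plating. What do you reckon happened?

My bet is that the vehicle tubes were undercounted, so those dishes got about twice as many cells as intended. Crowding the next morning is too early to be growth, and 85 over 45 is suspiciously close to two, which is what you'd get by forgetting the 1:1 trypan blue dilution factor. Your estradiol dishes landing on their usual 95 also argues against a problem with the cells or feeders.

Ask to see her raw counts and arithmetic, including the number of squares she divided by and the volume plated. If those are right, have both of you count one well-mixed suspension independently, since she may be excluding small cells or scoring live ones as dead. If you agree, watch the mixing and pipetting, because sampling the top of a settled tube also gives a low count. I'd only suspect estradiol in the vehicle, and make fresh medium, if it recurs with verified counts.

If her notes show a clear arithmetic slip, you can recalculate colonies per cell actually plated, but flag the run, as crowded colonies merge. Otherwise, leave it out and repeat.

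Next time, have one person count every arm by one method, with coded tubes and at least 100 cells per count. If you must share the work, split by replicate so counting differences can't masquerade as a treatment effect.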